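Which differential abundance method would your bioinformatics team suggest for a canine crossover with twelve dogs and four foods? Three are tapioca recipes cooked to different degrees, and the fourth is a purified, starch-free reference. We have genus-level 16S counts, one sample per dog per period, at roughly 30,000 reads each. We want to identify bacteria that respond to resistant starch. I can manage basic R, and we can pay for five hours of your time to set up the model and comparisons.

I'd use MaAsLin2 in R, with diet and period as fixed effects and dog as a random effect, so each dog serves as its own control. Keep genera present in at least a quarter of samples and use the default total-sum scaling and log transformation. Your depth is ample, and there is no need to rarefy.

Make the primary test a trend across the three tapioca foods, using measured resistant starch as the predictor. Assay the finished foods, since cooking settings are an unreliable proxy. Then fit all four diets as categories for secondary comparisons. The purified reference differs in much more than starch, so differences from it cannot be attributed to resistant starch alone. If it replaces starch with dextrose, the sugar load can cause diarrhea, probably osmotic, which itself shifts the microbiota. This may not happen with every formula, so check stool scores by diet first. If the reference caused diarrhea, report that and base your conclusions on the tolerated foods.

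Report effect sizes and set the false discovery threshold to 0.05 or 0.10, as the default 0.25 is generous. LinDA accepts the same model and is a good check on compositional bias, particularly if one genus blooms. MaAsLin 3 is better if genera appear and disappear between diets. Plot each hit by dog, because responses often depend on the starting microbiota.

Five hours should cover the models, plots and a reusable script. Send the counts, taxonomy, resistant starch values, reference recipe and a sample sheet listing dog, period, diet order, stool score and sequencing batch, plus period lengths so we can consider carryover.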